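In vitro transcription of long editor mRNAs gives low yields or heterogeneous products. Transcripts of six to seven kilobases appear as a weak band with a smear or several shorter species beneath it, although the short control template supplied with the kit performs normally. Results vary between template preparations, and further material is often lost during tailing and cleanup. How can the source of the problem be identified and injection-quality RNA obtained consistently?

The likeliest cause is template quality, given the variation between preparations and the working control. RNase carried over from plasmid purification, residual salts and damaged DNA all affect long transcripts disproportionately. Premature termination and handling losses come next.

To locate the fault, run samples taken after transcription, tailing and cleanup on a denaturing gel, since native gels can make intact RNA look heterogeneous. Discrete short bands suggest termination or a rearranged template, a downward smear suggests degradation, and oversized products suggest incomplete linearisation. Also transcribe the kit control with and without the suspect template mixed in. Degradation implicates RNase, while a lower yield of intact RNA implicates an inhibitor.

Prepare one large batch of fully sequenced plasmid. Linearise it completely with an enzyme leaving blunt ends or 5′ overhangs, then treat with proteinase K and SDS, extract with phenol and chloroform, and ethanol precipitate. Use about 1 µg per 20 µl reaction for two hours at 37°C, assembling at room temperature because spermidine can precipitate cold DNA. GTP is limiting in conventional cap analogue kits, so add the supplement recommended for long transcripts, usually starting at 1 µl. If short species persist, try 30°C for three to four hours.

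A template with an encoded poly(A) tail removes the tailing step and its losses. For zebrafish, pCS2 transcripts that include the SV40 polyadenylation signal generally work untailed. After DNase treatment, precipitate with lithium chloride, wash with 70% ethanol and dissolve before the pellet dries fully, as long RNA redissolves poorly. Avoid heating RNA in reaction buffer, where magnesium promotes cleavage.

Accept batches showing one dominant full-length band, typically with 10 to 20 µg from a conventional capped reaction. Store single-use aliquots at −80°C and test each batch with a proven guide. If results remain erratic, switch to a high-yield T7 system with CleanCap AG, which needs a matching transcription start, or buy the mRNA.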